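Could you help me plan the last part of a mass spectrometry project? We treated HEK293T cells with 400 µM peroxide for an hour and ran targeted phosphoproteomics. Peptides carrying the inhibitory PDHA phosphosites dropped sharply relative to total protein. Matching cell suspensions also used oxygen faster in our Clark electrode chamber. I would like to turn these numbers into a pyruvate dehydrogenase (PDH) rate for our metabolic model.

The usual approach treats the unphosphorylated fraction as active enzyme, which fails when peroxide also reversibly oxidizes three cysteines on the DLAT subunit. That oxidation can dominate, so your PDH rate has most likely decreased. Your electrode cannot decide the matter, because glutamine use can lift respiration while PDH slows.

I would proceed in this order.

1. Get the model's activity change from an enzyme assay. Use mitochondria from equally dense treated and control cultures, isolated with phosphatase inhibitors, and normalize to protein. Omit the reductant used in your proteomics preparation, as it could reactivate PDH.
2. Use your spectrometer to check flux. After a five to ten minute carbon-13 glucose pulse, calculate the ratio of labeled citrate to labeled pyruvate.
3. To establish cause, replace DLAT with a mutant carrying serines at positions 488, 586 and 618, which should resist peroxide. Give each line its own untreated reference, because the mutant starts with higher activity.

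Experience across labs is mixed, so verify the direction and size before fixing that parameter.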